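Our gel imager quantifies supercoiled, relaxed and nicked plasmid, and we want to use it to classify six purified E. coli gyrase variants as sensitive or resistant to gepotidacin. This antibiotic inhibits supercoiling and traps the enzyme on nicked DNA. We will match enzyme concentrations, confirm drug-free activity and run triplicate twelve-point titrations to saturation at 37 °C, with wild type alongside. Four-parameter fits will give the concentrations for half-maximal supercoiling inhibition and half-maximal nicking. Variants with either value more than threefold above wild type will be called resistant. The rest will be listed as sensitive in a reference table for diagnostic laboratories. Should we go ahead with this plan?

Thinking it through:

A variant with little catalytic activity could distort the apparent drug response, but matched enzyme concentrations and confirmed drug-free activity largely cover this. Random error is similarly modest, since triplicate twelve-point curves with wild type alongside should locate midpoints well within a factor of three. Contaminating nuclease could mimic trapped enzyme by nicking the plasmid, although it would show up in the drug-free lanes.

The fitted midpoint, however, is measured relative to each curve's own plateau. It gives the concentration needed for half of that enzyme's maximal response, whatever the size of the response. If wild type nicked 40 percent of the plasmid at saturation and a variant nicked only 5 percent, both could still reach half their maximum at the same concentration. This is physically plausible because binding the drug and holding DNA in the cleaved state are separable properties. Trapped cleavage complexes damage the chromosome, so a variant forming eightfold fewer could escape much of the killing. The supercoiling assay would not necessarily catch it, because bound drug can still stall an enzyme whose DNA remains sealed. Both values would pass, and the variant would be listed as sensitive.

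The meaning of the label also matters. Gepotidacin attacks both gyrase and topoisomerase IV in E. coli, with fairly balanced potency. A cell carrying resistant gyrase can therefore remain susceptible through the second target, while being one step closer to resistance. Diagnostic laboratories could wrongly read an enzyme classification as a prediction for the isolate.

The titrations should go ahead, but the classification rule needs changing. The blind spot is certain, though whether any of these six variants falls into it is unknown. Report maximal drug-induced nicking as a background-subtracted fraction of total plasmid, and withhold the sensitive label wherever that plateau is clearly below wild type, using the gels already planned. Also describe the entries as properties of purified gyrase, leaving clinical categories to minimum inhibitory concentrations measured on isolates carrying the variants.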